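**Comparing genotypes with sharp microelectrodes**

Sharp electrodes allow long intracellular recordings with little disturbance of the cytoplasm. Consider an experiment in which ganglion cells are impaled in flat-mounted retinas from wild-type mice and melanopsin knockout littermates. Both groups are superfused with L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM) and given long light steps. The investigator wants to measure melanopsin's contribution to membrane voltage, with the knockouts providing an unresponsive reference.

Include 1 μM ACET in both baths before expecting a flat reference. DNQX at this concentration can spare OFF signaling, probably through GluK1 kainate receptors, so even knockout cells may hyperpolarize throughout illumination and burst afterward. In wild-type cells, the same signal could obscure a melanopsin depolarization. ACET antagonizes GluK1 and largely removes this remnant.

The effect is not seen in every laboratory and may escape population spike recordings. Test your preparation by comparing voltage late in a 15-second step with baseline, before and after ACET, alongside time-matched controls.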